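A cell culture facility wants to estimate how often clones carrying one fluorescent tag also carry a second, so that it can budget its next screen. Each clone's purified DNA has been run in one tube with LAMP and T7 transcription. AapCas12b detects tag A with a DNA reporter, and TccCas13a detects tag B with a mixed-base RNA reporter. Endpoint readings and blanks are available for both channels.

Fluorescence accumulates whichever enzyme cuts a reporter, and activated AapCas12b can cut RNA. Before saturation, therefore, RNA signal ≈ background + Cas13a contribution + Cas12b contribution. Subtracting blanks leaves the last term, potentially inflating your double-tag fraction.

That term varies between laboratories, so isolate it by running abundant A alone in the full mixture. If the RNA channel stays at baseline, count normally. Otherwise, remove the term with poly(U), which AapCas12b spares. Remeasure B using that reporter and HheCas13a, after verifying its one-pot signal, and keep TccCas13a only as an internal control.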